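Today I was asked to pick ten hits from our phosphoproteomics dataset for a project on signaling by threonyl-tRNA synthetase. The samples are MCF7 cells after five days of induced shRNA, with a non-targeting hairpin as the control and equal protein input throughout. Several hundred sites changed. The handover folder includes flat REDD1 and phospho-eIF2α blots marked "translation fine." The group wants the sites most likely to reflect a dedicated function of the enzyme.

My ranking depends on that "translation fine" label, and the blots cannot support it. One watches a single inhibitory route, and the other shows a balance of production and decay. Cells making only about a third as much protein can pass both checks. Equal input also conceals proteome-wide losses. Evidence across cell lines is lacking, so I need our own number.

I will request a day-five, two-hour [³⁵S]methionine/cysteine incorporation assay with full nutrients and serum. Background wells get 100 µM cycloheximide 30 minutes ahead. From acid-precipitable counts per cell, I will compute (shRNA − background)/(control − background).

If that is low, I need comparison cells held at similar synthesis rates for five days, since a brief treatment would miss adaptation. I will bracket the deficit with cycloheximide, confirm with lactimidomycin, and change drug and medium every day.

Then I can compare sites, each divided by its protein's abundance, keeping both values. Changes the inhibitors reproduce move down my list. The others move up, though they could still reflect selective loss of a regulator. Any earlier shortlist must say that synthesis was not measured.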